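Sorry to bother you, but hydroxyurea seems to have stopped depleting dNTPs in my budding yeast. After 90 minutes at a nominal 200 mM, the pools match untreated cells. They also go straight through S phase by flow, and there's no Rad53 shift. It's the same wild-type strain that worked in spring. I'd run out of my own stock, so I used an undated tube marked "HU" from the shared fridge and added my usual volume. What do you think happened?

The tube is by far the likeliest culprit. A real 200 mM dose should stall wild-type cells in early S phase and shift Rad53, so three negative readouts suggest they saw very little active drug. Hydroxyurea degrades in water, and an undated solution could be months old. It could also have been a weaker stock than yours, or something else entirely.

Make a fresh 2 M stock from dry powder (152 mg/mL in water), filter sterilize it, and add one volume to nine of culture. You can also dissolve powder directly in the medium at 15.2 mg/mL. Avoid heating it strongly.

Split an early log culture into untreated and fresh HU flasks, adding a third with the fridge tube if you want confirmation. Check flow and Rad53 at 90 minutes before spending time on dNTPs. Large-budded cells should accumulate by two to three hours, which gives you a quick microscope check. If your strain is MATa, releasing from alpha factor makes the comparison clearer, since HU prevents the normal S phase rise in dNTPs rather than emptying the pools.

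If fresh solution also fails, try another bottle of powder, then restreak the strain from your frozen stock and test it beside another wild type. For future runs, keep the powder desiccated and make the solution on the day.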